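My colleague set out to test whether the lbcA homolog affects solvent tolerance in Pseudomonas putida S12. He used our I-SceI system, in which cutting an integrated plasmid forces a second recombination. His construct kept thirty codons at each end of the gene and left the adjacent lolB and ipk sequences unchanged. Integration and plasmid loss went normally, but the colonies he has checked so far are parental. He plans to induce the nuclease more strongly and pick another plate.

Stronger cutting is unlikely to help, because the plasmid is already resolving. As with sucrose counterselection, he sees only the recombinants that survive. His allele preserves the frame but may discard a promoter or RNA-stabilizing region needed by essential lolB and ipk. Thirty codons at each end guarantee neither, so parental colonies do not establish that lbcA is essential.

The better starting point was the same locus in P. aeruginosa, which does not yield an in-frame deletion but accepts aacC1 when it runs with the operon. That precedent should outweigh our habit of making unmarked strains.

He should put aacC1 and its promoter between the existing arms in that orientation, with no terminator, and check that lolB keeps its ribosome-binding site and start codon. He should then induce I-SceI with gentamicin present, confirm that the backbone and all intact lbcA copies are lost, and leave the marker there for good.

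Downstream rescue is only a proposed explanation, and S12 may behave differently. Before interpreting solvent tolerance, he needs lolB and ipk transcript levels relative to the parent and complementation with lbcA alone.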